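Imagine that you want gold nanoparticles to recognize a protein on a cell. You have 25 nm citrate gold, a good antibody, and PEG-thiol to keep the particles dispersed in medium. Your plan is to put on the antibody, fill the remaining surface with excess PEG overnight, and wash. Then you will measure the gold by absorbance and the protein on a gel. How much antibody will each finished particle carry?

If you simply mix antibody with gold, the answer can be too little to detect. Perhaps the thiol displaces it, or perhaps it never adsorbs well. Either way, your cells would meet little more than PEG-coated gold. Give the antibody a sulfur-terminated PEG linker, and about half of it stays.

Here is how you do that. Take the 5 kDa linker OPSS-PEG-SVA, at 2.5 molecules per IgG or 20 per single-domain antibody, and let them react overnight at 4 °C in HEPES-buffered saline at pH 8.6. Next, offer each bare particle 10 IgGs or 50 single-domain antibodies for two hours at 4 °C. Resist adding more, as the gold may aggregate. Follow with a large excess of 5 kDa methoxy-PEG-thiol for another night at 4 °C, and wash by centrifugation.

Now count. Absorbance at 450 nm, with a coefficient of 1.1 × 10⁹ M⁻¹ cm⁻¹, gives you particle concentration. Strip the particles with DTT, heat with SDS at 95 °C for 15 minutes, and pellet the gold. Run the supernatant against unmodified and PEGylated standards, then divide antibody moles by particle moles. A blank lane means less than your faintest visible standard.

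Can you ever do without the linker? Yes, because results differ from one laboratory to another, and that is why you check your own particles. Split an adsorbed batch, giving half the PEG-thiol and half Tween-20, which has no thiol. Wash both, and compare them with antibody-free particles on a dot blot of your antigen.

When both halves bind well, keep adsorption. When only the thiol half fails, extra antibody in its supernatant suggests loss rather than masking, and you can try less thiol. When both fail, you can try another adsorption pH and input. But until adsorbed particles pass in their finished form, use the linker and plan on losing half your antibody.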